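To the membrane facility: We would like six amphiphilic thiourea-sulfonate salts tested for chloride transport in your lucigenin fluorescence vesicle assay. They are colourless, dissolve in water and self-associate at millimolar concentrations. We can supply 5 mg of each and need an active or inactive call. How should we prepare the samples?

Because your compounds cluster at stock concentrations, the call could hinge on how we introduce them. Materials like these sometimes show activity from one solvent and none from another. Certain urea-carboxylates, for instance, transport from DMSO but not detectably from plain water in electrode assays, so aqueous samples might earn a false "inactive".

For your chemistry and our readout, that is only a suspicion. The effect is unexplained, labs disagree about it, and mostly aqueous stocks sometimes work well.

Please send each salt at 5 mM in neat DMSO, plus the remaining solid. We will dose directly, from 10 mol% upwards, against matching solvent blanks. To check for a delivery effect, also send two of them in water and in 95:5 water/ethanol, for equal-dose runs on a shared vesicle batch. Quote the stock solvent and concentration whenever you cite our calls.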